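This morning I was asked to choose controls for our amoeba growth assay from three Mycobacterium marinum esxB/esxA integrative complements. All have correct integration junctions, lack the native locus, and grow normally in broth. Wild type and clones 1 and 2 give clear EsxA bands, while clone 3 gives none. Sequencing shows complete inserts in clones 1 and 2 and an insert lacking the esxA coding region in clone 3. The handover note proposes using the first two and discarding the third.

I would hesitate to discard a clone over a missing band if its genotype were correct. Such a clone can make too little EsxA to detect and still grow roughly like wild type. Clone 3, however, has no esxA coding region in its insert and no native copy. There is no hidden trace of protein for the blot to miss. Its empty lane means what it seems to mean, and I would expect mutant-like growth. I will follow the handover note.

1. I will drop clone 3 and record the defective insert as the reason. Clones 1 and 2 are my selection, and I will report both however they perform.
2. I will complete the expression record by probing lysates and filtrates for EsxA and EsxB, with the deletion mutant as the negative control and diluted wild-type lysate for comparison.
3. I will infect Dictyostelium with both clones, wild type, and the mutant, then follow bacterial fluorescence for about 72 hours at 25°C. I need at least three independent experiments with similar starting loads, and I will divide each curve by its first reading.
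4. I am choosing 72 hours as the comparison time now. From those fold changes I will calculate (complement − mutant)/(wild type − mutant), where zero means no rescue and one means full rescue. Variation between experiments will give me the uncertainty.
5. I will accept a clone if it reproducibly outgrows the mutant and approaches wild type, and I will report its expression separately.
6. If either fails, I will check the envelope lipid PDIM by thin-layer chromatography. Normal hemolysis would not answer that question, because bacteria lacking PDIM can still lyse red cells while growing poorly in amoebae.

My conclusion will cover intracellular growth. Any claim about normal secretion, vacuole damage, or virulence in animals would need direct evidence of its own.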